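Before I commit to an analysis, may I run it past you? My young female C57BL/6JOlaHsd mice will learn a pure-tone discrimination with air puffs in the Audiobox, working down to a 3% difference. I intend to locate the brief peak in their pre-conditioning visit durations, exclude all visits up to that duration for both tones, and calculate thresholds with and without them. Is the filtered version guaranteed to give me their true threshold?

The usual scoring counts every visit, which treats a dash in and out as deliberate withholding, although many such dashes are probably not attempts to drink. You can expect your filter to cut false alarms much more than hits, giving higher d′ and lower thresholds.

That does not guarantee greater accuracy. Brief visits form a larger share of punished-tone visits than of safe ones, so some are probably mice recognising the tone and leaving.

Add one comparison to your plan. For every animal, calculate the fraction of visits that are brief and pokeless before conditioning, then the same fraction for each tone at each frequency difference. If it holds level, you have support for filtering. If it climbs with the punished tone, you are probably throwing away successful avoidance. If it climbs with the safe tone, you are probably throwing away real false alarms, which can flatter d′ and conceal avoidance of both tones.

Go ahead, fixing the cutoff before you see d′ and testing values on either side. Put both sets of results in the paper, with the percentage excluded for each tone.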